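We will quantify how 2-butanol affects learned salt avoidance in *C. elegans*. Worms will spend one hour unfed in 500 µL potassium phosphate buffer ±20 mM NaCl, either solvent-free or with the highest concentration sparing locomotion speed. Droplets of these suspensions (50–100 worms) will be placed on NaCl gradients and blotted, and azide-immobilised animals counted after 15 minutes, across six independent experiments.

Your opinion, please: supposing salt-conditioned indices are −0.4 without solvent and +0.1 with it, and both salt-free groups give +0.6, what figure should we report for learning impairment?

Worms normally approach NaCl, but starvation in its presence shifts them towards avoidance. Learning is therefore measured as the difference in chemotaxis index between animals starved without salt and those starved with it, calculated separately for each solvent condition.

Without solvent, that shift is 0.6 − (−0.4) = 1.0. With 2-butanol, it is 0.6 − 0.1 = 0.5.

One might ask whether butanol, remaining in the worms or carried over in the droplet, simply disrupts navigation and pulls the index towards zero. If so, it should also weaken attraction in the salt-free butanol group, which has the same exposure and transfer. That group scores +0.6, exactly like its control. Together with the preserved locomotion speed, this indicates that treated worms can still detect the gradient and travel along it, so a general performance defect does not explain the result.

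Report a 50% reduction in the learned shift, equivalent to 0.5 index units, at the concentration tested. Show all four indices, calculate the difference between the two shifts within each of the six experiments, and give its mean and confidence interval, using experiments as the replicates. The corresponding statistical test is the interaction between salt conditioning and solvent. Although the treated worms no longer show net avoidance at +0.1, they retain half of the normal learned change.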